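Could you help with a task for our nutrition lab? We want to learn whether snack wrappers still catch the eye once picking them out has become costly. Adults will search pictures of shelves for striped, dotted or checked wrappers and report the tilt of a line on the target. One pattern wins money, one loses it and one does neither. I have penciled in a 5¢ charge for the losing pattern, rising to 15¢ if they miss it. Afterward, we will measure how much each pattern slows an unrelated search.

Change the charges first. For each pattern, calculate incentive = expected payoff if correct − expected payoff if missed. Your losing wrapper gives −5 − (−15) = +10¢. Picking it out is profitable, so any later distraction could come from reward.

1. Attach the cost to correct reports. The losing pattern yields −10¢ with probability 0.8 and +10¢ with probability 0.2. Swap the probabilities for the winning pattern, and pay nothing for neutral. Errors and timeouts yield zero throughout. The incentives become −6¢, +6¢ and zero. You do not need a fine to sustain searching, since with colors accuracy tends to slip by only several percentage points.

2. Begin with a $10 balance, 600 trials and an 800 ms deadline. Counterbalance the patterns, and explain only that people can gain or lose money. These settings come from color search and may not suit wrappers, so pilot them, examining accuracy and timeouts by pattern and block.

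3. Track correct reports for each pattern and always show whichever is behind, settling ties at random. Otherwise, weak distraction might just reflect fewer successful selections. Allow for about a fifth more losing trials than winning ones, and net earnings near zero.

4. Run an unpaid search for a uniquely shaped package, with a winning, losing, neutral or no trained pattern among the distractors. Neutral is your baseline, because any former target can attract attention.

5. Verify capture by the winning pattern, compare winning with losing, and compute a Bayes factor for losing versus neutral. Effects may be just 10 to 20 ms, so treat 45 participants as marginal.

6. Ask people why their balance changed. Classify anyone mentioning pattern as aware, and test awareness by distractor condition. Recognizing the wrapper and choosing not to answer predicts capture by it, particularly in that group. Finding neither capture nor an interaction makes this less likely without ruling it out.

A null result will not tell you whether the wrapper is actively suppressed.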